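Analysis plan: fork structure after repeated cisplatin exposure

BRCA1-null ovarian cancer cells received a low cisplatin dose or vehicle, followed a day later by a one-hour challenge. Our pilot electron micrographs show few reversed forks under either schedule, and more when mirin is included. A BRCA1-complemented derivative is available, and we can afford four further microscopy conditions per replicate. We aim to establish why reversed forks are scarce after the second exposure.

The primary comparison will be challenge alone versus pre-dose plus challenge, in null and complemented cells, all without mirin. Complemented cells protect reversed forks, so a decline there points to reduced formation. They adapt more weakly, so replication must allow detection of a drop of about a third.

The pilot rescue will be reported only as mirin sensitivity. Pre-dosing can elevate PRIMPOL repriming, and mirin suppresses detectable gaps and may redirect forks toward reversal, although redirection remains unproven.

Degradation will be measured independently on matched fibers, with and without mirin. We will give IdU for 20 minutes, then CldU plus cisplatin for 60 minutes, and measure IdU tracts on two-color fibers. Challenge alone should shorten null-cell tracts by roughly 30%.

We will score internal daughter-arm gaps, excluding junctions, and confirm them with S1 nuclease. PRIMPOL depletion should restore degradation in pre-dosed null cells if repriming is responsible.

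Shortening and low reversal, both rescued by mirin, will support degradation. Intact tracts, more gaps and reduced reversal in complemented cells will support suppressed formation, without excluding short resection.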